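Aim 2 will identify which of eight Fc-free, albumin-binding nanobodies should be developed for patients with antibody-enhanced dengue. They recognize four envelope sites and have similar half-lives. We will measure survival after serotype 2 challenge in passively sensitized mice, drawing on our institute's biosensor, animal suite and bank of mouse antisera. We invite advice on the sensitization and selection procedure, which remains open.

Review: The open item determines what the drugs will be up against. Whenever an inhibitor must win a place among other binders, its measured efficacy describes those binders as well as itself. Borrowing them from another species may therefore change the shortlist.

The banked antisera would confront the nanobodies with a mouse's response to dengue, which differs from a person's. Among Fc-silenced antibodies, some that look ineffective against mouse serum are protective against human serum, probably in part because the competition differs. The data are few, and nanobodies are smaller and may compete differently. I therefore suspect, without knowing, that the bank would produce false rejections. Biosensor measurements on purified protein would not reveal them.

The aim should state that no nanobody will be eliminated without a test against human serum. Specify two or more convalescent donors, each with a primary infection by a different serotype from the challenge. For each serum, determine peak enhancement on K562 cells, and express infection with nanobody as a fraction of infection without it. For conventional antibodies against different sites, this fraction is more informative than neutralization or avidity. Compare it with survival to learn whether that holds here.

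Budget for a dose pilot with every serum, since the volume needed may be several times that of mouse serum. Then test all eight with nonbinding and known protective controls, and draw the shortlist from the human-serum arms.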